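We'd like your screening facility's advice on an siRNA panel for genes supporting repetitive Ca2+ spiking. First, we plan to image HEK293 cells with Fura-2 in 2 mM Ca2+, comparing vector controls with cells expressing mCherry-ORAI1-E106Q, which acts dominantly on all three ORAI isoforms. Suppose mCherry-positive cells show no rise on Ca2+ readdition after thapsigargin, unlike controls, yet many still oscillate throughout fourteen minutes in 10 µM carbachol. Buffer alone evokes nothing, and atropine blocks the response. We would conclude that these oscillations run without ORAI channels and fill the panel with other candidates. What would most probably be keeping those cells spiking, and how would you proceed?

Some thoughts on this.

The buffer and atropine controls make spontaneous activity and addition artifacts unlikely. Muscarinic spikes arise through IP3 receptor release from the endoplasmic reticulum, followed by SERCA reuptake. Each spike also exports some calcium, so continued firing for fourteen minutes suggests that something replaces the loss.

The question is whether a flat readdition trace excludes ORAI as that supply. Fura-2 reports the balance of entry, buffering and removal, so a cell that keeps pumping calcium out can conceal a small influx. During carbachol stimulation, SERCA is working and can capture that trickle near the channels. Because most released calcium is recycled, very little entry may suffice. Meanwhile, E106Q works by mixing with native subunits, and its ability to inhibit all three isoforms does not guarantee that every channel contains it. A few intact channels could sustain spiking while giving no visible readdition response.

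Other sources are possible. Untransfected neighbors might release ATP, but that would add stimulation without itself replacing lost calcium. Supply through gap junctions or another entry channel would also fit, although neither has positive support here, and incomplete inhibition of the normal refilling route requires fewer assumptions.

The likeliest explanation, held with moderate confidence, is store recycling topped up by residual native ORAI activity below the assay's detection limit. Keep ORAI1, ORAI2, ORAI3 and both STIM genes in the panel. Since partial knockdown could miss the same small requirement, repeat the carbachol recording in a uniform ORAI triple knockout culture before claiming independence. Spiking there is expected to fade after a few transients, whereas persistence would justify turning the panel over to other candidates.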